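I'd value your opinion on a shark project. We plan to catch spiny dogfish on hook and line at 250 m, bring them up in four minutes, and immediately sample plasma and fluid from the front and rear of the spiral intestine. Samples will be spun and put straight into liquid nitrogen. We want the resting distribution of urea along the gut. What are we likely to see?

Bacterial breakdown of urea in storage is the familiar hazard, and your freezing deals with it. Earlier, though, the animal is dragged headfirst through a medium almost devoid of your analyte. If any medium gets inside, it dilutes what it lacks, most strongly near the point of entry.

You may therefore see low anterior urea, and wrongly infer that urea is added further along. This is conjecture for sharks, whose stomach and pylorus might hold the water back.

In bony fish, even those without swim bladders, minutes of ascent probably drive seawater into the intestine and create a spurious absorption gradient. I'd therefore take resting values from dogfish recovered in aerated seawater at habitat temperature, keeping a deck group to show capture effects. Start sampling at about nine days, after four without food or handling, and continue until values stop changing. Osmolality won't reveal intrusion, because shark plasma already nearly matches seawater. Compare urea and ions by segment instead: intrusion should shift the deck group's anterior fluid towards seawater composition.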